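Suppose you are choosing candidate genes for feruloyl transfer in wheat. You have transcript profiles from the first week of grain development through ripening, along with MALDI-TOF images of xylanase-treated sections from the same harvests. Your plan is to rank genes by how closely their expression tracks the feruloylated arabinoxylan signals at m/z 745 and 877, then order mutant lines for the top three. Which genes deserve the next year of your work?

You cannot choose yet, because that ranking could favor acetylation genes. Young grain releases abundant acetylated oligomers at 743 and 875, whose M+2 isotopes bury the faint ferulate peaks. Repeat the imaging with xylanase plus a ferulate-sparing acetylxylan esterase, preferably for every harvest. Avoid alkali, which removes ferulate too. Add more esterase until 743 and 875 vanish from the youngest sections, and check that 745 and 877 remain. Then rebuild your time course from feruloylated-to-nonferuloylated ratios and rank the genes against that.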